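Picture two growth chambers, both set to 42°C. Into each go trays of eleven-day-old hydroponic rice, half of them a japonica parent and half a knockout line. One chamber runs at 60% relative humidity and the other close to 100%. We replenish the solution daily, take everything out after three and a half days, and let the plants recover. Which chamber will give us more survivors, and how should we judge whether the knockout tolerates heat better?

Bet on the humid chamber, and judge the knockout by comparing its advantage across both. Many of you chose drier air because evaporation cools leaves and the roots are standing in water. But roots deliver water only so fast. When loss exceeds delivery for days, shoots can dry out and die.

Work out the demand. Vapor pressure deficit, in kilopascals, is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in Celsius. Our drier chamber gives about 3.3, and our humid chamber almost zero.

Now suppose the knockout keeps its stomata narrower. It can look heat tolerant just by holding its water. Count survivors after ten days of recovery. If its lead shrinks in humid air, water retention is implicated. If some lead remains, look for further protection, such as faster heat shock protein induction in the first half hour.

The evidence here comes from very little genetic material, so check leaf water content and leaf temperature yourselves. And don't carry my bet over to brief shocks, fields or flowering plants, where cooling may matter more.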